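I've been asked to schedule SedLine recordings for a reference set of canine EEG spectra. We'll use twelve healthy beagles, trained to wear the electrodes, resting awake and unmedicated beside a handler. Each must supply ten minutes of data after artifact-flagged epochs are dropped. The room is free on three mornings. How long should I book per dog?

Most people would worry about dogs pawing off the sensors, but these are already trained to wear them.

What makes me pause is letting an instrument choose which data survive. If it rejects real but very faint signal, recording for longer just gives me more of a biased sample. SedLine sometimes does this in deeply anesthetized dogs, marking suppressed, nearly flat EEG as artifact, so that exclusion removes the deepest periods.

But the cortex has to fall silent for that to happen, and healthy, awake, undrugged dogs don't go into burst suppression. My flags will have the ordinary sources, such as movement, and those are epochs I want gone.

That leaves arithmetic. Allowing generously for losing half, twenty minutes of recording gives ten to analyze. With another twenty for setup and settling, I'll book forty minutes per dog, four dogs each morning, and drop flagged epochs as usual.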